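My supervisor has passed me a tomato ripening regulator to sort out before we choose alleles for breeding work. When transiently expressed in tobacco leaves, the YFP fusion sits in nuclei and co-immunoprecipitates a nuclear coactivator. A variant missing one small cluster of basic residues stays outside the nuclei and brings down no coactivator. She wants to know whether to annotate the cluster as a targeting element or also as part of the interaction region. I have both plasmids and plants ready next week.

The usual first move would be to fuse a stock nuclear localization signal (NLS) to the variant and call the cluster a targeting element if the coactivator came back. But I could get that result even if the cluster helps binding. A stock NLS is another basic cluster and might stand in for mine, whichever end I put it on. Nobody knows how often rescue misleads this way, so I need to check my own protein.

I'll work inside the intact cluster. Provided it fits the classical monopartite core of four residues, importin should need the first, second and fourth and care little about the third. That residue becomes alanine in one plasmid and something chemically closer in another. Neither gets an extra NLS. I'll infiltrate them alongside the two existing constructs, inspect the nuclei by confocal microscopy, and harvest those leaves for co-IP.

Nuclear YFP with little or no coactivator recovered would justify annotating a role beyond targeting, pending work in tomato. Normal recovery would not justify "targeting only," since I would have left the essential basic residues untouched.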